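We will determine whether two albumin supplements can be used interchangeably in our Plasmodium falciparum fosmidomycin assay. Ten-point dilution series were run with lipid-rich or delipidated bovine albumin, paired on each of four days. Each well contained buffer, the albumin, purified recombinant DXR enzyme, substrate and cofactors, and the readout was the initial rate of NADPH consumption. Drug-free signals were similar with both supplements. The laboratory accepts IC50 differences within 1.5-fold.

Fit the curves as usual and compare the paired IC50s directly, with no advance allowance for a lipid effect. Subtract the matching blanks, normalize to each supplement's drug-free rate, and fit a four-parameter logistic model, checking that both plateaus are covered. Calculate log[IC50(lipid-rich)/IC50(delipidated)] for each day. Back-transform the mean and its 90% confidence interval, and accept interchangeability if the whole interval lies between 0.67 and 1.5.

Lipid source needs special handling when the readout is parasite growth. Living parasites can phosphorylate prenols from plasma or lipid-rich albumin and use them for protein prenylation, partly bypassing the drug's block. These wells measure turnover by purified DXR, the drug's target. They contain no prenol kinase or prenylation machinery, so salvage cannot affect the result.

The existing dilution range therefore stands, and no geranylgeraniol rescue arm is required. If the supplements differ, check ordinary causes such as background absorbance, pH and pipetting. The conclusion will apply to this enzyme assay only.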